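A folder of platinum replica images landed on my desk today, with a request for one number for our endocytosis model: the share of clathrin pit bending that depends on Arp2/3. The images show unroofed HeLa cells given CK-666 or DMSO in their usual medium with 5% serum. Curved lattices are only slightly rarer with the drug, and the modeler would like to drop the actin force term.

I cannot justify dropping it yet. At this serum level, CK-666 leaves abundant branched actin, which makes Arp2/3 look less important than it is. I will first score how many lattices still touch branched networks in these images. If many do, the small difference cannot set our parameter. I will request cells kept about 18 hours in 0.1% serum, then treated for 4 hours with 200 µM drug, still in 0.1%. Because starvation alone favors flat lattices, the estimate must use equally starved DMSO controls, once the new micrographs confirm that branches are mostly gone.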